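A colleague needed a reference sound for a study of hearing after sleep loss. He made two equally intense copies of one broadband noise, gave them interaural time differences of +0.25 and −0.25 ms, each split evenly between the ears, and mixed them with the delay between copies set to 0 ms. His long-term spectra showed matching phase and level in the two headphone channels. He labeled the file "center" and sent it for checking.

The label is right. Long-term spectra can miss a bias when one copy follows the other, because timing during rising envelopes within each band then tends to favor the earlier copy. His copies have no delay between them. Each ear receives one version advanced by 0.125 ms and one delayed by 0.125 ms, so the two waveforms are identical at every instant. No weighting could uncover an interaural difference. He can subtract the channels to confirm that the export is correct, then use the file as his centered reference.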